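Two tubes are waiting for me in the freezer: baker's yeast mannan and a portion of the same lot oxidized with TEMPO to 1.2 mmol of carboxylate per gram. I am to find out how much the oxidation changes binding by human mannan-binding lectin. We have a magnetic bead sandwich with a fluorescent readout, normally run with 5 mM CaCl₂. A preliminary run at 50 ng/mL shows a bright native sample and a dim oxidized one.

My first thought was that calcium must be ample, since 50 ng/mL supplies just 0.06 µM carboxylate. That only tells me it won't run out. The oxidized polymer can still look unduly weak at 5 mM, while higher calcium lifts its signal and leaves native mannan's alone.

So I need both polymers in 5, 30 and 100 mM CaCl₂, including the washes and detection mix. I'll halve concentrations from 100 ng/mL to well under 3 ng/mL, because my bright native reading is probably saturated. Blanks go with every buffer, along with an excess-EDTA control.

At a shared unsaturated signal, after blank subtraction, I'll work out oxidized concentration over native concentration. The headline value will be that ratio at the first calcium level where it stops falling, even if I need additional levels to find it. I anticipate a smaller but real gap, and I'll show all the ratios.

Why calcium helps is unresolved, so I'll see whether adding 75 mM NaCl to the 5 mM buffer works as well as 30 mM calcium.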